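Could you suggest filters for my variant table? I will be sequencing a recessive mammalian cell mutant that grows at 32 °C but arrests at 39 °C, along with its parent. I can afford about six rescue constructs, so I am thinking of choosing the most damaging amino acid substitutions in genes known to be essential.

Give truncations the same consideration as substitutions, and leave essentiality out of your filters. Cells can become temperature-sensitive by completely losing a gene they need only in the heat. This is established for DIAPH3 in mouse FM3A cells, where the gene looks dispensable at 37 °C, and your filters would discard such a gene. Retain homozygous variants of both kinds that your parent lacks, then choose six genes by the broad process that fails. Test their wild-type cDNAs against empty vector at both temperatures.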